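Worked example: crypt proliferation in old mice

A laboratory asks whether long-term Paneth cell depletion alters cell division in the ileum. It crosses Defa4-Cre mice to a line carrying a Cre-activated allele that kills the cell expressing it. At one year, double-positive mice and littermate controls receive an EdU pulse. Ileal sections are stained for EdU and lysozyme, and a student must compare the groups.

Most people would first confirm Paneth depletion and then compare EdU counts between genotypes. That is the right approach here.

More caution is needed when the same driver deletes Atoh1. Older animals of that cross can lose goblet and enteroendocrine cells from the small intestine as well, while retaining them in the colon. One untested explanation is that recombined cells survive as stem cells and establish crypts unable to make those lineages. In the present design, recombination kills the cell, so it should leave no mutant descendants. The surviving stem cells retain Atoh1 and can continue to supply the other secretory types.

The student should therefore code the slides, select well-oriented crypts from the same ileal segment, and count lysozyme-positive and EdU-positive cells in each. The lysozyme count matters because ablation can be incomplete. Counts are averaged within each mouse, and the group difference is reported with its confidence interval. If depletion is confirmed, a change in labeling can reasonably be interpreted as a consequence of long-term Paneth cell ablation.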